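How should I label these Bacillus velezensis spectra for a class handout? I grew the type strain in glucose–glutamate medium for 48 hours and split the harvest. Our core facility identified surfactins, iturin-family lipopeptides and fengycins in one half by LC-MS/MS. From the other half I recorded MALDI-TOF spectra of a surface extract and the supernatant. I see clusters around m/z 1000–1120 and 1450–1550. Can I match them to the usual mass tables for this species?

Yes, go ahead with ordinary mass matching.

Species tables mislead when a strain's name or genome is the only reason to expect a compound. Some Bacillus type strains carry a lipopeptide cluster yet show no product, and an untested strain therefore needs a known producer beside it. Your facility has already identified all three families in this very harvest. You have the chemical evidence, so extra strains and a survey of growth conditions are unnecessary for your handout.

1. Check the acquisition. Cyano-hydroxycinnamic acid matrix and positive reflector mode suit these compounds. Make sure the calibration covers both clusters, and read monoisotopic masses.

2. Take the tabulated masses for the three families and mark the variants the facility reported. For each, list the protonated ion, the sodium adduct about 22 Da higher and the potassium adduct about 38 Da higher.

3. Compare your spectra with uninoculated medium prepared the same way, and set aside background peaks.

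4. Match the lower cluster to surfactins and iturin-family compounds within your instrument's mass tolerance. Their ranges overlap, so work peak by peak. Steps of 14 Da help you follow each series of homologues.

5. Match the cluster at 1450–1550 to fengycins. These are often stronger in the supernatant, so your two spectra need not have the same proportions.

6. Where two assignments fit one peak, consult the facility's results or fragment that ion. Leave anything that fits nothing without a label.

7. Print the family, ion type and observed mass above each assigned peak. Put the strain, medium, harvest time and fraction in the caption, and mention the LC-MS/MS confirmation.

Showing the two fractions one above the other on the same mass axis will make the figure easy to read. Remind the class that peak heights also reflect how readily compounds ionize, so they are not direct measures of concentration.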